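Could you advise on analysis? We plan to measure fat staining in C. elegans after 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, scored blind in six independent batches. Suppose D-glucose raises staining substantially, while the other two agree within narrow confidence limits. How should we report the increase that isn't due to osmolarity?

You're relying on a close chemical relative to represent "no treatment effect". When such a relative is active, the shared response cancels and the treatment gets too little credit. That happens with a neuronal insulin reporter in these worms: both glucoses lower it, and it takes equimolar sorbitol to show that osmolarity isn't responsible.

For that to affect you, L-glucose would have to move fat staining away from the water baseline. In the outcome you describe, it doesn't, and the narrow limits exclude any sizeable shift. The same osmotic load thus fails to reproduce the increase, which is just the evidence you need.

Go ahead with the standard analysis. Average the worms within each condition and batch, treat batch as a block, and report D-glucose minus L-glucose with its confidence interval, showing the water values alongside.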